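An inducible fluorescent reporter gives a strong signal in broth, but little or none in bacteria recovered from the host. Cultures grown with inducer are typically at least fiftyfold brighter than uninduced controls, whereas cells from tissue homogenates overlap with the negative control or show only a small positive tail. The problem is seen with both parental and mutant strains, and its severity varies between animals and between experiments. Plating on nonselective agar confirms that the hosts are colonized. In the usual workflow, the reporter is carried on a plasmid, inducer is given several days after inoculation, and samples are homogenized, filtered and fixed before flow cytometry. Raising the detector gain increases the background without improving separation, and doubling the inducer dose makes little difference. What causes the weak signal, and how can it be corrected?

Most likely, too little inducer reaches the bacteria in the host. Uneven delivery and rapid clearance would explain the variability, and doubling an inadequate dose may change little. Plasmid loss is a close second, since nonselective plates also count cells that have lost the reporter.

First, plate one homogenate with and without the plasmid's antibiotic. Alongside, incubate unfixed aliquots for two to three hours in aerated broth, one with inducer and one with only a translation inhibitor.

1. If the plasmid is retained and only added inducer restores signal, suspect delivery. Change route or give repeated doses, sampling about 4, 8 and 24 hours later. Sugar inducers can also be consumed or subject to catabolite repression, so consider an anhydrotetracycline system.
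2. If selective counts are much lower, the plasmid is being lost. Integrate the reporter or add a stability locus.
3. If signal appears without new translation, the protein lacked oxygen to mature. Aerate samples for an hour before fixing.
4. If induced broth cells dim when spiked into uninfected tissue and processed, handling is responsible. Run them live, or fix in 1 to 2% formaldehyde for 15 minutes.

Identify bacteria with an antibody or a constitutive chromosomal second color, because debris can swamp the gate. If induction remains unreliable, measure reporter RNA by RT-qPCR to check transcription directly.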